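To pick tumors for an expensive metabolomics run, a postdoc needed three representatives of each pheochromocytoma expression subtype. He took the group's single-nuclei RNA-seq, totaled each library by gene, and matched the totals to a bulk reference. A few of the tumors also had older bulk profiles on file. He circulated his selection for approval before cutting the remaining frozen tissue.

Redo the labels before cutting anything. Whole-library totals include normal nuclei in proportions that need not reflect bulk RNA, so a chosen tumor could represent the wrong subtype. Use markers and inferred copy-number changes to pick out neoplastic nuclei, and sum their raw counts alone. Normalize these profiles to the reference, correct for platform, and reassign subtypes, favoring the new calls where they differ. Because evidence across labs is mixed, check both sets of calls against the older bulk profiles before finalizing the selection.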